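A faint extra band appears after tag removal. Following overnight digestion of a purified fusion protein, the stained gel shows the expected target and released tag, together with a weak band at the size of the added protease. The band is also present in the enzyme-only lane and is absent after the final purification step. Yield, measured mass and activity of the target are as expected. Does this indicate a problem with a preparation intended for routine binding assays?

No, the preparation is fine for routine binding assays. The faint band is the protease you added: it runs at the right size, appears in the enzyme-only lane and disappears with the final purification. The expected yield, mass and activity also show that the target came through digestion intact, so there is no need for further cleanup.

Go ahead with the final material, and freeze any surplus in single-use aliquots if the protein tolerates it.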